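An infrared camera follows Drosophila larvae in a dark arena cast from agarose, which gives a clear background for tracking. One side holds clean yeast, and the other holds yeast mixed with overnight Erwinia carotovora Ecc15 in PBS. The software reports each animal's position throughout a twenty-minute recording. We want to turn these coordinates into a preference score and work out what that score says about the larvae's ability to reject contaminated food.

The agarose floor supplies no nutrients to bacteria that arrive in stationary phase. To see why this matters, define preference as P = (C − B)/(C + B), where C and B count larvae on the clean and bacterial patches.

Each count equals arrivals minus departures. Larvae enter contaminated food before rejecting it, so P rises as they leave that patch and collect on the other. Leaving requires both a responsive animal and a cue. Ecc15 apparently makes the cue only after resuming metabolism, for which yeast paste alone is insufficient. On agarose, therefore, P can sit near zero with perfectly responsive larvae, however precise the tracking. This mechanism is inferred from the effects of substrate and heat killing, and the cue is unidentified.

The procedure follows from supplying the cue and then allowing time for rejection.

1. Cast the floor from LB agar, and adjust the lighting to suit it.
2. Resuspend the culture to OD600 200 and add 100 µL to 0.5 g of yeast, about 500 µL. The nominal density is 200 × 100 ÷ 500 = 40. Pilot 5–40 for a reproducible dose, expecting slower responses at the low end.
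3. Lay down 100 µL of each food and leave the arena at room temperature for 30 minutes.
4. Introduce at least 40 rinsed second instars and film in darkness for at least 2.5 hours. Calculate P throughout, since preference can be missing at 20 minutes and evident at 120. Run three arenas in each of three independent experiments.
5. On LB, substitute clean yeast, heat-killed Ecc15 or harmless E. coli for the test patch, matching bacterial densities. None should drive larvae out.
6. Film the live mixture on LB and agarose in parallel.

If rejection appears only on LB, the larvae are capable of it, and a flat score on agarose reflects the arena.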